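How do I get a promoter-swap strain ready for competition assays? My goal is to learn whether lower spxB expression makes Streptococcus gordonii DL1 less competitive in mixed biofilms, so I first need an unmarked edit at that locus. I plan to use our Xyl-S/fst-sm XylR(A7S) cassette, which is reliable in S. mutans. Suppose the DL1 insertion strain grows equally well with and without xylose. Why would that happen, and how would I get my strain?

Expect exactly that. A7S gives essentially no selection at spxB in DL1, so most colonies would be unedited and useless for your competition. The XylR(A7T) version selects about a thousandfold there, even though the two perform alike in S. mutans.

The cause is unsettled. That single residue might alter repression, or a second mutation from PCR or the new host might be responsible. Your plates cannot distinguish these.

Rebuild with A7T (IFDC4), sequence the entire inserted cassette, select on 1% xylose, and verify the promoter swap before setting up biofilms.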